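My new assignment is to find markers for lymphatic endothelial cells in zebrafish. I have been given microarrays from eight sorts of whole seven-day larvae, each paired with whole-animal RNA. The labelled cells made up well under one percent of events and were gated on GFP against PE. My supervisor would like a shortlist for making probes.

Ordinarily I would drop stress genes and take the largest fold changes, but those may come from co-sorted pancreas. Autofluorescent or weakly labelled digestive cells can survive this gate in every sort, and their enormously abundant enzyme transcripts can beat real markers.

Instead, I will assign the leaders to tissues and hold back any single-organ group, along with genes covarying with it. Known lymphatic-restricted genes will show me how deep to look, perhaps beyond rank one hundred. Only in situ staining of intact larvae will count as confirmation.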